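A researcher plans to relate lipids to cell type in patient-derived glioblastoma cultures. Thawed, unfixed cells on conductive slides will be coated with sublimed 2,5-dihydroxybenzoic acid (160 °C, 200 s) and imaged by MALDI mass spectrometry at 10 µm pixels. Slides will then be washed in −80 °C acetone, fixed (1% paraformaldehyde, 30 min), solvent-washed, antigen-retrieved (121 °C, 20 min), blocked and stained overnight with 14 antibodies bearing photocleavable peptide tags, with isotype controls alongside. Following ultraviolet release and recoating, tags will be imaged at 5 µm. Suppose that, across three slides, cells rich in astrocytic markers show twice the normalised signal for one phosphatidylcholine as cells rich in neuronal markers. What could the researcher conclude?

The antibodies are applied to cells that have already been coated and irradiated, so some protein could be damaged or lost before staining. However, 160 °C is the temperature of the matrix source, while the slide stays much cooler, and the laser energy is absorbed mainly by the matrix. Most protein remains, to be precipitated by cold acetone and then fixed. Any weakening of staining also applies to both cell types on the same slides. It might leave some dim cells unclassified, but it would hardly make neuronal cells look astrocytic, and it cannot alter lipid spectra that were recorded beforehand. It therefore does not explain a twofold difference repeated across three slides.

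With the images aligned and isotype signals low, the researcher can conclude that this phosphatidylcholine is associated with cell type in these cultures, giving about twice the relative signal in astrocyte-like as in neuron-like glioblastoma cells. Because both measurements come from the same cells, it is a good candidate lipid marker of the astrocyte-like state.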